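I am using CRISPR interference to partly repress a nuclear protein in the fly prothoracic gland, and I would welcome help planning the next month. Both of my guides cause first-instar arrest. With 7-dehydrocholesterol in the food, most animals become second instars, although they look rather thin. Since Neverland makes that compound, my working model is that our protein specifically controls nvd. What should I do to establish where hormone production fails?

Your model needs a harder test. Partial repression leaves some synthesis running, and additional substrate raises its output. That can buy most larvae one molt even when every enzyme is low. What matters is whether a precursor gets them to the third instar (L3) as well as ecdysone does.

1. Give repressed and control larvae vehicle, cholesterol, 7-dehydrocholesterol, ecdysone or 20-hydroxyecdysone. Add 5β-ketodiol and 5β-ketotriol groups if you can get them.
2. Include npc1a knockdown larvae, starting with cholesterol at 40 µg per ml of food. Their recovery shows what correcting a real supply problem looks like.
3. Rear at 25°C, and count each instar on day 5. Note body size, and keep the cholesterol vials to see whether development finishes.
4. Using L3 fractions, calculate (precursor − vehicle)/(ecdysone − vehicle). Full rescue gives about one. There is no validated cutoff, so weigh differences against replicate scatter. If ecdysone itself produces few L3, sort that out first.
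5. Read the compounds in pathway order. Your model predicts poor rescue with cholesterol and full rescue from 7-dehydrocholesterol onward. A later jump puts the last limiting step later, without clearing earlier ones. Normal development on cholesterol suggests uptake or trafficking, while progressive improvement suggests that your protein supports many enzymes. If you lack late intermediates and only the hormone works fully, a late block and general weakness remain indistinguishable.
6. Measure nvd, spok, sro, phm, dib and sad transcripts in dissected ring glands, since a shrunken gland alone can lower whole-animal values. If your system is Gal4-driven, use temperature-sensitive Gal80 to delay repression until the second instar and obtain L3 glands.

Neither raised npc1a expression nor higher hormone titers on cholesterol would prove a transport fault. These patterns also rest on few knockdowns, and dose, uptake or stability could create a gradient, so wait for the transcripts to agree.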